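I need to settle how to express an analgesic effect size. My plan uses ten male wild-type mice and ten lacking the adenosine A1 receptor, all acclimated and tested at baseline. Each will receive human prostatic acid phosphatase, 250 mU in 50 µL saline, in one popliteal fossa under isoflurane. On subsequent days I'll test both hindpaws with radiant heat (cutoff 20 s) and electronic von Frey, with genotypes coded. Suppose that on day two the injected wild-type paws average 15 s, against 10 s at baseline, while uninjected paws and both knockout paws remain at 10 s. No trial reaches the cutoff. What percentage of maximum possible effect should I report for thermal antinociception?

I first want to know whether the extra five seconds reflects reduced nociception. An injection of 50 µL is large for a mouse's popliteal fossa, and a weak leg could withdraw slowly. However, saline should be absorbed within hours and isoflurane clears within minutes, whereas the measurement comes roughly 48 hours later. Needle injury or pressure on the nerve should also affect the knockouts, whose latencies are unchanged.

That leaves weakness mediated by A1 receptors themselves. Nominally, 250 mU converts 0.25 µmol of substrate per minute, although less at tissue pH. Assuming roughly micromolar AMP, 50 µL holds only about 50 pmol, so adenosine production should be limited by AMP supply, and adenosine is cleared within seconds to minutes. I would therefore expect a modest, local rise. The unchanged opposite paw argues against sedation or systemic cooling. Adenosine can reduce transmitter release at motor terminals, but neuromuscular transmission has a severalfold safety margin. Withdrawal itself takes a fraction of a second, so adding five seconds would require gross weakness, which is unlikely here.

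I also wonder whether the scale saturates, but no trial reaches 20 s, so the mean is not truncated. The available increase is 10 s, and the observed increase is 5 s.

I would report 50% of maximum possible effect for the injected wild-type paws on day two, calculated as 100 × (15 − 10)/(20 − 10), against 0% for uninjected and knockout paws. Use each mouse's own baseline for the final mean and error, and state the 20 s cutoff, since the percentage depends on it.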